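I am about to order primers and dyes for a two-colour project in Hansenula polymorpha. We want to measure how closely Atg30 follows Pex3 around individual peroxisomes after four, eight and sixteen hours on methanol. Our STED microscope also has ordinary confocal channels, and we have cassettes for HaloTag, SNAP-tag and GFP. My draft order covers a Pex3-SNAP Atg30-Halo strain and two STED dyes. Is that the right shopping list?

I would build Pex3-Halo with Atg30-GFP and buy a silicon rhodamine HaloTag ligand. In this yeast, the HaloTag that draws clear Pex3 rings gives only a faint, sparse STED signal on Atg30, even when its level rises. You would see roughly where Atg30 sits, but measuring its variation along a membrane takes more signal. Independent noise pulls a correlation towards zero, so changing abundance over your time course could resemble changing colocalisation. Moving HaloTag to Pex3 also labels the marker more densely than SNAP-tag does.

Record Pex3 by STED and GFP simultaneously in confocal mode. Fit a circle to each ring and sample both channels along it, making the GFP band twice as wide. Smooth both profiles with a moving average, calculate Pearson's r for each peroxisome, and report Atg30 intensity beside it.

The result describes co-distribution at confocal resolution. The choice rests on image quality, and it is not established to be more accurate than dual STED. Order the primers for those two fusions and the one dye.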